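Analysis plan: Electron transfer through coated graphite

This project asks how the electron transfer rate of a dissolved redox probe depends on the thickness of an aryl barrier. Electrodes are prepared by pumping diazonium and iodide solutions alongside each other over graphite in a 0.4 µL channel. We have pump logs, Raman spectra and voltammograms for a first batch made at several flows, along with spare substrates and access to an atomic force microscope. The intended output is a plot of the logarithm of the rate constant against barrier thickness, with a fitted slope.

The customary shortcut is to rank barriers by flow, calling the slowest the thickest, but this can scramble the thickness axis. Growth peaks at intermediate flow, probably because iodine builds up during long residence and consumes aryl radicals. Extrapolation could overstate slow-flow thickness two- to threefold and distort our slope.

We will therefore measure every barrier by AFM, using scratches to bare graphite at matched channel positions after voltammetry. Raman D/G ratios report bonds to graphite and will not substitute for heights.

For the final series, we will first compare 20, 60 and 180 µL/min per inlet at equal duration. The middle setting gives 0.2 seconds of residence, calculated as volume over total flow. Evidence for that optimum is sparse and comes from one geometry, so we will widen the range if either extreme wins. We will then hold the best flow and vary duration from one minute to two hours.

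We will regress the logarithm of the rate constant on measured thickness, flagging films with holes because exposed graphite can dominate the current.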